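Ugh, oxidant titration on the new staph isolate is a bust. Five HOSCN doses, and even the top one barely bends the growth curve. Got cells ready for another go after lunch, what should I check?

My first bet is either a weak stock or the medium. I'd check in this order:

- Assay the stock with TNB just before dosing. An enzymatic prep usually gives 1 to 2 mM. If it's low, remake it with freshly diluted peroxide, keep it on ice and use it within the hour.
- If you weren't using LB, run it alongside with the same stock. Doses that stall S. aureus in LB can do little in RPMI despite its low thiol content, though your isolate may differ.
- Test for quenching. Spike your top dose into cell-free medium and buffer, then assay both immediately and after 15 minutes against matching blanks. If it disappears in medium, try another, or treat washed cells in buffer with glucose.
- Keep the inoculum light. Staph actively reduces HOSCN, so start with exponential cells at an OD600 of about 0.02 to 0.05.
- Read every 5 to 10 minutes from dosing, because a brief pause is easy to miss.

This afternoon, try 0, 50, 100, 200, 400 and 800 µM with matched buffer volumes, and include a known sensitive strain if one is growing. If neither responds, the conditions are still suspect. If only the reference stalls, your isolate may really be more tolerant, so repeat from independent cultures and compare lag times.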